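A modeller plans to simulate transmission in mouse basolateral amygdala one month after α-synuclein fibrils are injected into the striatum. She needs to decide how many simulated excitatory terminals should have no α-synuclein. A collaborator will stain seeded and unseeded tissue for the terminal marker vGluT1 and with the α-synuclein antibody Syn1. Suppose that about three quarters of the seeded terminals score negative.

**What should she do first?** She should request adjacent sections stained with Syn9027, which binds elsewhere on α-synuclein. In this seeded tissue, it labels about three quarters of vGluT1 terminals, against Syn1's quarter.

**Why not simply set the Syn1-negative terminals to zero?** Most terminals still stain with Syn9027, and mean intensity falls only about a third with either antibody. Which count is truer remains unresolved.

**What should enter the simulation?** She should obtain intensities and positive fractions for both antibodies at several cutoffs, and run the model across that range.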